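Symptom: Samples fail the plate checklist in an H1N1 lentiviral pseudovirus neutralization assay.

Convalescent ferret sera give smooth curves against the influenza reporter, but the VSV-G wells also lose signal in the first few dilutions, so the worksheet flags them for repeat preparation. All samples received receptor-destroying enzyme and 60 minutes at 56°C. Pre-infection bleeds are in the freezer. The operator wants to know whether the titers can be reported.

Properly treated ferret serum can still neutralize VSV-G without any VSV exposure. This flag alone therefore does not justify repeating the preparation or discarding samples.

Run several flagged sera and their pre-infection bleeds against H1N1, VSV-G and RdPro, a modified RD114 envelope. Keep the cells, backbone, treatment and full dilution series unchanged. Express each virus as 100 × (sample signal − background) / (serum-free signal − background).

- If RdPro stays near 100%, within serum-free scatter and without a trend, and early bleeds spare H1N1, report the titers. Adopt RdPro and revise the checklist.
- If RdPro falls too, investigate cell toxicity or general inhibition.
- If early bleeds inhibit H1N1, investigate remaining inhibitors or past infection.

Without RdPro, use serum-free wells as the reference and paired early bleeds as the specificity check. Never divide by the depressed VSV-G values, which would make neutralization appear weaker.

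The effect is poorly characterized, so confirm RdPro locally and again whenever the serum source or treatment changes. Mouse assays can use either envelope, while other species need both tested.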